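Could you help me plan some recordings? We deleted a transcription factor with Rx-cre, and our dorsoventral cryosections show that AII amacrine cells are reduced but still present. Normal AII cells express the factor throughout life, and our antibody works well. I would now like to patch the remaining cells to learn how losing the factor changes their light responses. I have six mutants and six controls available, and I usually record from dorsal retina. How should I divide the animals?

Spend the first pair finding out whether mutant AII cells exist. Rx-cre may leave unrecombined patches outside nasal retina, so both your sections and your dorsal recordings could be sampling cells with a working gene.

1. Put an orientation mark on each eye before enucleation, and note which side it came from.
2. Map the factor in one wholemount per mouse. Complete nasal deletion is not established across colonies, so let this staining define your regions.
3. Cut the partner eyes nasotemporally near the optic nerve head. Count bright PROX1-positive nuclei bordering the inner plexiform layer, and confirm with another AII marker. Compare nasal fields at matched eccentricity, keeping temporal results separate.
4. Most importantly, co-label the remaining AII cells for the factor.

If they are all positive and fully deleted retina has none, your finding is that AII cells require the gene. Patching would only describe escaped cells in an altered circuit. If negative cells persist, use the other animals to record in the deleted region, filling each cell and staining it afterwards.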